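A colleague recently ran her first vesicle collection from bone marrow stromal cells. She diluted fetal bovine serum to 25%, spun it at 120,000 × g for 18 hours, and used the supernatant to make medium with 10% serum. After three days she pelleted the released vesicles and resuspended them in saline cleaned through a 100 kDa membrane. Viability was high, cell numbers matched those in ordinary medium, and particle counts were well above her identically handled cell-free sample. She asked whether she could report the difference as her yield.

Most people would simply subtract the cell-free count and report what is left, and here that is correct.

A reviewer might hesitate on seeing a 100 kDa membrane and a reassuring viability score in the same account. When the serum itself is passed through such a membrane, it loses the bulk of its protein, along with factors that drive division. The culture can then lag without dying, and the harvest understates what well-fed cells would produce. That would be a reason to remake the serum, starting with polyethylene glycol precipitation.

In her work, only the saline crossed the membrane. The serum was ultracentrifuged, which leaves far more protein and can sustain growth at the concentration she used. Her cell numbers confirm that it did. Spinning does leave some bovine particles, but her matched blank estimates that contribution, and her signal stands well clear of it.

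She should keep her procedure and report the difference as estimated particle yield, with the ratio of the two counts as an indication of purity. The customary note that such counts include lipoproteins and aggregates still applies.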